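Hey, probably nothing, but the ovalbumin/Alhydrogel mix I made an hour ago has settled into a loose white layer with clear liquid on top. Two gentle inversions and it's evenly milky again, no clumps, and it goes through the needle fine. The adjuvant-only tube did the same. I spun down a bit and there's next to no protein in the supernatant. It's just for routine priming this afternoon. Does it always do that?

Yes, it always does that, and your mix is fine for this afternoon. Alhydrogel is a suspension of aluminum hydroxide particles, so it settles on standing, with or without antigen. Easy resuspension is just what you want, and the nearly protein-free supernatant shows that the ovalbumin has adsorbed.

Keep it in the fridge until you need it, away from anywhere it could freeze, since freezing clumps the gel irreversibly. Let it come to room temperature before dosing and invert it before each draw. It also settles in the syringe, so roll or invert that just before each injection to give every animal the same dose.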